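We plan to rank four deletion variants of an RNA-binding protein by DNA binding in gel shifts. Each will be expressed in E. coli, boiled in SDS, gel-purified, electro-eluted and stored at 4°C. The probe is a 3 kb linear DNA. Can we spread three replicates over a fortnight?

Your ranking assumes that nothing else comes through purification, yet residues can weaken a later measurement. Detergent apparently left after peptide clean-up, for instance, makes a mass spectrometer miss much of a tiny sample.

Here, bacterial RNA can outlast boiling, SDS-PAGE and electro-elution and mask DNA binding, probably by competition. A variant carrying more could seem to lack a binding region. That RNA can also decay within days in the fridge, so your replicates might drift.

Before scheduling them, compare same-age aliquots of each variant, mock-treated or digested with RNases A and T1 for 30 minutes at 37°C. Include an RNase-plus-DNA lane. Call no variant weak until its treated aliquot is demonstrably soluble and RNA-free. If digestion leaves RNA or precipitates protein, try anion exchange or on-column urea washes with refolding for all four.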